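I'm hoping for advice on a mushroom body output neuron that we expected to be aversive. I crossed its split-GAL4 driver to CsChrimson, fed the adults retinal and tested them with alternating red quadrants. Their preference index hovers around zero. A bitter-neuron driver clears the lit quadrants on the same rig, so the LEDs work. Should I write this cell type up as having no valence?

Not yet, because zero could mean avoidance. Empty split-GAL4 flies carrying CsChrimson can seek red light, and your neuron might be cancelling that attraction. The bitter driver cannot reveal this baseline. Evidence on how common the attraction is remains thin, so measure yours.

Cross the matching empty hemidrivers to your CsChrimson stock. Don't substitute empty conventional GAL4, which may lack the attraction. Run both genotypes interleaved, with identical rearing, retinal and light, then subtract the control's mean index from your line's. A confidence interval wholly below zero for that difference indicates relative avoidance.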